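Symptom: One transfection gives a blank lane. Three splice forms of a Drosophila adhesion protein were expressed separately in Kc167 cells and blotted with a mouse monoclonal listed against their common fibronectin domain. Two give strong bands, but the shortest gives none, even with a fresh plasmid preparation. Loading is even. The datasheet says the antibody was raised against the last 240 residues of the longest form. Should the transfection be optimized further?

An immunogen that runs to the C terminus includes any alternatively spliced tail. The antibody may bind there despite its listing, in which case better transfection will never fill the blank lane.

Translate all three inserts and align them against the full 240 residues. Divide that region wherever the set of isoforms sharing it changes. Look especially for a stretch retained by both visible forms and missing from the shortest, since tails that end differently can begin identically.

Next, tag each form at a position that survives processing and express it separately, including an empty-vector control. Incubate one membrane with the monoclonal and a rabbit anti-tag together, and image them in separate fluorescence channels.

If the short form shows only tag signal, it is expressed but unrecognized. Confirm this with another antibody against common sequence. The stretch unique to the two positives is then the likely epitope, pending deletion or peptide competition. If both channels are blank, examine the medium for secreted protein before returning to transfection conditions.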